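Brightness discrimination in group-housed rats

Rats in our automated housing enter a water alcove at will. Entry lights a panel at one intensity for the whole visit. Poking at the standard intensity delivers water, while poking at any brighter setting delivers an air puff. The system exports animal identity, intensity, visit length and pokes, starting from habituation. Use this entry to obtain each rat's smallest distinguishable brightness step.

1. Plot habituation visit lengths, split by whether the rat poked. A narrow peak of brief, pokeless visits probably reflects passing traffic. Counted as withholding, it adds false alarms and makes vision seem worse.
2. Before scoring, place a cutoff just past that peak, with almost no poking visits below it. Do not borrow a value, because setups differ. This practice rests on limited mouse evidence, so omit exclusion if your rats show no distinct peak.
3. Discard all shorter visits, regardless of intensity or response, since selective removal would itself bias the score. Longer pokeless visits stay, as they may be decisions.
4. For each rat and step, compute (pokeless visits + 0.5)/(visits + 1) for bright visits (H) and same-day standard visits (F). The added constants prevent infinite scores.
5. Read the threshold where d′ = z(H) − z(F) reaches 1, using the inverse normal cumulative distribution for z.
6. Report it with and without exclusion, alongside the fraction removed per stimulus, because a rat may leave quickly on seeing the bright panel.
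7. Repeat with neighbouring cutoffs to check stability. Exclusion should chiefly lower F, so distrust it if H plunges.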